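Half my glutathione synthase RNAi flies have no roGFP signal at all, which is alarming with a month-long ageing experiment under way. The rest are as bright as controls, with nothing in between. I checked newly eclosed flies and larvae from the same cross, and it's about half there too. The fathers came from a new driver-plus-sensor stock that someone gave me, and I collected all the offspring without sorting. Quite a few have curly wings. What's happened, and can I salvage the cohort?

The fathers were almost certainly heterozygous, carrying driver and sensor over the CyO balancer. Half their offspring inherited CyO instead, giving curly wings, no sensor and no driven knockdown. The cohort should be salvageable.

1. Check about twenty flies of each wing type. Curly flies should be dark and straight-winged flies bright. Confirm the genotype with the donor.
2. Keep the fluorescent flies, sorting controls identically with minimal CO2. Trust fluorescence over wings, since Curly can be subtle at lower temperatures.
3. Set up more crosses now if half the cohort is too few, with their own controls.

Earlier ratios from individual bright flies remain usable, but unsorted survival or pooled biochemical data include flies without knockdown, so restart those measurements from the sorting date.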